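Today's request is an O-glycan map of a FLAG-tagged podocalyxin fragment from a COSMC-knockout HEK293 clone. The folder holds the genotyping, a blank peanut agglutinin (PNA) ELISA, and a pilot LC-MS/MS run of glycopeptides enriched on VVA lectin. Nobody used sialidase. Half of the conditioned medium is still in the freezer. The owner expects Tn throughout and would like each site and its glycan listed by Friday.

It's tempting to search for Tn and be done, but I should start with which gene is gone. COSMC encodes a chaperone. The core 1 synthase gene, C1GALT1, is still there, and such cells can retain minor core 1 that mass spectrometry detects despite a blank PNA ELISA. A Tn-only search would leave those spectra unmatched, and I'd call the protein more uniform than it is.

So the decision that matters most is to include core 1 from the first search. Here is my order of work.

1. I'll purify the frozen medium through FLAG. VVA selects for Tn, so the pilot may have lost core 1 peptides. Jacalin, which binds both, would also do.

2. I'll digest the protein, collect HCD and EThcD spectra, and search HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable on serine and threonine. Both must be allowed on one peptide, with a limit that lets every site fill.

3. Since sialic acids weren't removed, I'll look for m/z 274.092 or 292.103. If either appears, I'll add sialylated forms at +291.0954 Da per NeuAc.

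4. For each core 1 match, I'll look for a precursor 162.0528 Da above its all-Tn counterpart and the oxonium ion at m/z 366.140.

5. I'll localize with EThcD, because core 1 plus a separate Tn has the mass of one galactosylated core 3. Whatever I can't resolve gets reported as ambiguous.

6. I'll scan for unexplained hexose steps in the peptide data, and in an intact spectrum if I can get one. Intensity ratios will be rough, since glycoforms ionize differently.

I expect mostly Tn, possibly with no core 1 at all. Results elsewhere are mixed, and the idea that some synthase folds without COSMC is untested, so this preparation needs its own check. If the owner requires material free of core 1, I'll recommend a C1GALT1 knockout and verification of its product.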